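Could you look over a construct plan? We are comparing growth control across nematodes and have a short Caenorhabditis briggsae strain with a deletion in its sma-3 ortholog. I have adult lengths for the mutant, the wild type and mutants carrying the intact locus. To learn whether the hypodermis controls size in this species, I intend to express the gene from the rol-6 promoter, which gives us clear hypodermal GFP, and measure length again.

A Smad's ability to restore length depends on the promoter as well as the tissue. In C. elegans, rol-6 and dpy-7 can express in the hypodermis without rescuing, so your GFP cannot validate a negative result.

Build an elt-3 version first and confirm where it expresses. Then test pharyngeal sma-3 with and without any hypodermal construct that fails alone. Substantial extra growth can appear in that pairing, suggesting a hypodermal contribution. Findings vary among C. elegans labs and may not transfer to your species, so compare elt-3 and rol-6 directly using one cassette.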